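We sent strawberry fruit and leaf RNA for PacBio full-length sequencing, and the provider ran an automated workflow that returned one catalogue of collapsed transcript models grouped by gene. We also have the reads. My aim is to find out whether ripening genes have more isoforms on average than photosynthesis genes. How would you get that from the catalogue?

Even with long reads, a workflow might restrict the models kept per gene, which would tend to flatten your comparison. Make a frequency table of isoform counts across the catalogue. If it ends sharply with a crowded last value, ask the provider about a limit and inspect those genes' reads for further isoforms. Treat their counts as minimums. Show what share of each gene set they form, then average both sets without them, stating that these lower means apply only beneath the limit. A gradually fading tail calls for no exclusion.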